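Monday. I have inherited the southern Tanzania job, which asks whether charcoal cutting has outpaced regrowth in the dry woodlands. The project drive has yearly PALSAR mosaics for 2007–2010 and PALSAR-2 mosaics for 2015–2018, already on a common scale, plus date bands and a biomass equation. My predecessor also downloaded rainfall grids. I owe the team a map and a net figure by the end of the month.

These images are stitched from passes flown in different weather, so I should expect bands of false change. The rainfall grids are tempting, but the provider's own adjustments have probably blurred the relationship with wetness. I could regress and still have bands.

I'll find the bad passes by making all 16 early–late maps of annual percentage change, in linear power at one hectare. Within windows 240 km across track and 90 km along, I'll separate path combinations by their gap in days. Each piece gets three numbers: its lower quartile, its upper quartile and its share of wooded pixels above the all-pair median. Any number outside the window's 10th–90th percentiles earns a flag. Sliding by thirds, I'll discard areas from a pair if most of their windows flag them.

A year's weight is then its count of remaining pairs, pixel by pixel. I'll average backscatter and dates that way, convert to biomass, and divide the difference by the interval.

Do seams fade while known charcoal clearings stay? I must check, and remember that four uniformly wet years would slip through.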